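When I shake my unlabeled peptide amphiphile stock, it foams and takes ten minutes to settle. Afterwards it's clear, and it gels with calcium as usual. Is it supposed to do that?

Yes, that's normal. Peptide amphiphiles are surfactants, so they collect at the surface of bubbles and stabilize them, and ten minutes is an unremarkable time for the foam to settle. Since your stock clears and gels with calcium as usual, you can carry on using it.

The main nuisance is that foam makes pipetting inaccurate and leaves bubbles trapped in gels. Mix by gentle swirling or slow pipetting with the tip submerged, and if it does froth, spin it for 30 to 60 seconds at about 1,000 g. Let the foam collapse before taking an aliquot, since it holds some of your peptide, and clear any bubbles before adding calcium, because they won't escape once the gel sets.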